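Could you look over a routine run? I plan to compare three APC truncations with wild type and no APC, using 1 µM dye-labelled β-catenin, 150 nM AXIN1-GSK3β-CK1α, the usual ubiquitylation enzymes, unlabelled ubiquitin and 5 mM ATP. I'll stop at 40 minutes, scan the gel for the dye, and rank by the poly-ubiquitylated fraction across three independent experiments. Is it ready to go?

Most people would ask about free ubiquitin chains contaminating the signal, but your dye is only on β-catenin, so you won't see them.

I'm more concerned that you are testing an accessory factor with the core machinery at full power. Machinery that can do much of the job alone makes its accessories look unimportant. In prostate cancer cells on an androgen receptor blocker, for example, depleting the receptor delays the formation of RNA-protein granules under mild stress. Severe stress erases that difference, probably by making the support unnecessary.

Your equivalent of severe stress is the uninhibited AXIN1-kinase complex. It produces so much ubiquitylation that wild-type APC will add only a little, and a half-active truncation may seem to add nothing.

Before running, add about 5 µM CHIR-99021 to every comparison tube, ahead of the ATP, and shorten the incubation to 30 minutes. You may think of this GSK3 inhibitor as a negative control, but against 5 mM ATP that dose only slows the reaction, enlarging APC's effect to about sixfold. Confirm the dose with wild type and no APC, and use kinase-dead GSK3β as your negative control.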